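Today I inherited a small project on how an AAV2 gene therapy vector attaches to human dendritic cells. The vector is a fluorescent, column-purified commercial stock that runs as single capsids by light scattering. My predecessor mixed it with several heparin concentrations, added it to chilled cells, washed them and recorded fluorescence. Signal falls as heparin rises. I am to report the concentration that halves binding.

Is there any reason to treat this as more than competition? I would hesitate if the virus were presented in a matrix on infected cells. With HTLV-1 in that form, heparin can increase contacts with plasmacytoid dendritic cells and their interferon output, possibly because its chains link the two surfaces while the virions stay protected.

My input is purified single capsids. They meet heparin in solution with their binding sites exposed, and the tubes contain no virus-bearing matrix. AAV2 binds heparan sulfate, so the falling signal has an ordinary explanation, and I can use the ordinary analysis.

I will gate live single cells and subtract the median fluorescence of cells given no vector. For each donor, percent binding is 100 times the corrected signal with heparin divided by the corrected signal without it. Then I will fit a four-parameter logistic curve against log concentration and read off where it crosses 50 percent, checking that the tested doses bracket that point. My report will give that concentration, its uncertainty and the vector dose.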